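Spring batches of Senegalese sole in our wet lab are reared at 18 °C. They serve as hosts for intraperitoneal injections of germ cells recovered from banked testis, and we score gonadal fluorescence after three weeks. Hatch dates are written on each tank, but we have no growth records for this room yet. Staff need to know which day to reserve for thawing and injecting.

At 18 °C, metamorphosis will start later than the day 10 typical of 22 °C, and its onset is your target.

1. Pencil in day 12, using days ≈ 220 / temperature in °C.
2. Examine larvae daily from day 9, because that formula is untested.
3. Thaw and inject when they approach 5.2 mm and eye migration begins, since roughly one in four should then incorporate cells.
4. Pass over both the smallest injectable larvae and settled fish, because either choice can cut success by more than half.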